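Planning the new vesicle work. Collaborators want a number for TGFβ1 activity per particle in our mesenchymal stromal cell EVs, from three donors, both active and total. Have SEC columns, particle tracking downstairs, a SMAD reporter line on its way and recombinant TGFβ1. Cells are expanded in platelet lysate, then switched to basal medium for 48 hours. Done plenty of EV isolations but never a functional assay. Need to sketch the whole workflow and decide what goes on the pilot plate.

I'll report TGFβ1 equivalents in pg per 10⁹ particles, using intact EVs for active and acid-treated EVs for total. The main risk is platelet lysate, which is rich in both TGFβ1 and particles. I'll wash three times before the switch and make a process blank from cell-free flasks taken through lysate, washes, basal medium and isolation.

For each donor, I'll start with about 100 mL, count the cells, clear at 300 and 2,000 g, concentrate at 100 kDa and run SEC. Particle tracking goes on the final pool, with single-use aliquots in low-binding tubes. For total, 100 µL gets 20 µL of 1 N HCl for ten minutes, then 20 µL of 1.2 N NaOH with 0.5 M HEPES. The active aliquot and standards get the same reagents premixed, so salt and the 1.4-fold dilution match.

Once the reporter is banked and giving a reliable curve, I'll pilot one donor on a white 96-well plate, at about 20,000 cells per well, with 18 hours of stimulation in 0.1% BSA medium. In duplicate, eight threefold standards down from 10 ng/mL plus zero take 18 wells. Untreated and acidified EVs at four fourfold dilutions from 10⁹ particles per well take 16, and the matching process blank another 16. The rest covers a TGFβ1 spike into EVs for recovery, late SEC fractions for soluble carryover, and untreated and acidified EVs with TGFβ1-neutralizing antibody, isotype or 10 µM SB431542. Activated samples stay at a tenth of the well volume or less to limit salt.

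I'll only use dilutions that parallel the standard, with roughly 80 to 120% spike recovery. Since activins and other TGFβ isoforms also drive the reporter, I'll count only the equivalents the antibody blocks as TGFβ1, checking that it silences a comparable dose of standard. Active may be undetectable, in which case I'll concentrate further or report an upper limit. A high blank means more washing and discarding the first few hours of basal medium, while nonparallel curves mean checking total by ELISA. Then I'll run three independent harvests per donor on one lysate lot, with a shared EV reference on every plate.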